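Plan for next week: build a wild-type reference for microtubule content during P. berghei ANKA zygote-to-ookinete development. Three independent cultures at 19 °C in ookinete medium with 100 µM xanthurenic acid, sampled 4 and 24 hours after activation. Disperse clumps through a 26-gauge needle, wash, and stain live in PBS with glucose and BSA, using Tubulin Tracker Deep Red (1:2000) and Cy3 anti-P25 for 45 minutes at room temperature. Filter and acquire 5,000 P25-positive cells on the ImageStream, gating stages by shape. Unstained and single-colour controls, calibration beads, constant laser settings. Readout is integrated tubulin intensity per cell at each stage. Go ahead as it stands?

Before booking the instrument, I should ask whether twice the signal would mean twice the polymer. The probe is a fluorescent taxane, so it could stabilise microtubules during those 45 minutes, perhaps inflating the zygote's dynamic spindle more than the ookinete's already stable subpellicular array. It also has to accumulate inside a living cell. Uptake and efflux may differ between a young zygote and an ookinete with a complete pellicle, and I have no grounds to assume that 1:2000 fills the binding sites equally. Beads and constant lasers cannot reveal that, and the bias would fall directly on my stage comparison.

The needle worries me less. A 26-gauge bore is enormous beside these cells, and the images will let me reject fragments and remaining clumps. Cy3 spillover into the far-red channel should be small and is covered by the single-colour controls.

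Then there is the question of which cells enter the average. P25 appears on activated female gametes whether or not they are fertilised. At 24 hours, shape separates ookinetes from round failures, but at four hours both zygotes and unfertilised females are round and P25-positive. The unfertilised share can be substantial and vary between cultures, and those cells will not be building a meiotic spindle. My zygote reference would partly measure fertilisation efficiency, however many events I collected. By four hours, true zygotes should be approaching four genome equivalents, against one in females, so DNA content should separate them.

I will go ahead with two changes. I will add Hoechst and gate the four-hour zygotes on DNA content, since I am nearly certain shape alone cannot identify them. I will also split the first culture at both times, extract briefly in microtubule-stabilising buffer, fix and stain with anti-tubulin, to see whether the ratio between stages roughly agrees with the live one. Unequal labelling is only a plausible risk, but until those ratios agree I will report the values as probe intensity.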